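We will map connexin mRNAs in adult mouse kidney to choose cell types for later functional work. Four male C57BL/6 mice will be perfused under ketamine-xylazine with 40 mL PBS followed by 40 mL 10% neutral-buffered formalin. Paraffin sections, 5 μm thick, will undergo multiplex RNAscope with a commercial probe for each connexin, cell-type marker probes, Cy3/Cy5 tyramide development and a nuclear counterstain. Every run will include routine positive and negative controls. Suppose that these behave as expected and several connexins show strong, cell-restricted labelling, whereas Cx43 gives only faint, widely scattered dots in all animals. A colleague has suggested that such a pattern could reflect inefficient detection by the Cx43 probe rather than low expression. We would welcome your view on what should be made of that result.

The Cx43 signal takes the form of discrete dots, and in RNAscope each dot represents roughly one transcript, so abundance is read from their number more than their brightness. Routine controls do not test the Cx43 probe itself, which makes your colleague's question reasonable. However, a standard probe contains about twenty oligonucleotide pairs, only a few of which must bind to produce a dot, and tyramide adds considerable amplification. To make an abundant transcript look sparse, most of those pairs would have to fail, which is unlikely for a commercial probe against a well-characterised mouse sequence. The usual causes of poor sensitivity, namely degraded RNA, overfixation and inadequate pretreatment, would also have weakened the positive controls and other connexins. Moderately reduced efficiency would still leave dots concentrated over any strongly expressing cell type.

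With clean negative controls and agreement across four animals, I would report low, dispersed Cx43 mRNA expression without clear cell-type enrichment. Choose cells for functional work using the connexins that show strong, restricted labelling.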